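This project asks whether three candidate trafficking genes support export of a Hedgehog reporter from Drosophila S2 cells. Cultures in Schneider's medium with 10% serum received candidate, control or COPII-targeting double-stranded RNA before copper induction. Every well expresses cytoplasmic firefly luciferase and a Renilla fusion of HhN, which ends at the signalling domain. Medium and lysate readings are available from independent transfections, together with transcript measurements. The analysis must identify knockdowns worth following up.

**Suitability of the data.** Serum-containing medium can supply too little cholesterol for overexpressed full-length Hedgehog to cleave itself. Precursor then remains inside the cells and depresses apparent secretion. The reporter in this project is HhN, which has no autoprocessing domain and is made without that reaction. We will therefore analyse the existing readings in the standard way, with no cholesterol supplementation or correction for cleavage.

**Procedure.**

1. We will subtract medium and lysate backgrounds measured in untransfected wells and confirm that readings lie in the linear range.

2. We will scale Renilla readings to the total volume of each compartment and compute R = medium activity/lysate activity for every well.

3. We will use firefly activity to flag unhealthy cultures, applying a threshold fixed before the treatment labels are examined. Flagged wells will be reported separately, because cell damage can imitate a change in export.

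4. We will average technical replicates and calculate E = log2(R for the knockdown/R for control RNA) within each transfection. An E of −1 represents a halving of the ratio.

5. We will check that COPII depletion lowers R, as expected for a protein leaving the endoplasmic reticulum by this route. If it does not, that run cannot support a negative conclusion.

6. We will report mean E and its 95% confidence interval for each gene, treating independent transfections as the replicates. Tests against zero will receive a Holm correction for the three candidates.

7. We will examine transcript depletion before describing any candidate as having no effect.

**Decision.** A gene will advance if its knockdown reproducibly lowers R in healthy cells. Follow-up will begin with a second, non-overlapping RNA. Conclusions will apply to HhN export, since cholesterol-modified Hedgehog traffics differently and may depend on these genes to a different degree.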